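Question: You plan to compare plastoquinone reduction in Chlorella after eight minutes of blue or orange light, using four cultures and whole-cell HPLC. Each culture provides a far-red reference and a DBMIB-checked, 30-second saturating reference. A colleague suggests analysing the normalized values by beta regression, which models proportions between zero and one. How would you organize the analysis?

Model answer: The proposed upper bound comes from a much shorter exposure than the treatments. A quick calibration can miss slowly accessible material, so values scaled to it need not be true proportions.

If stored plastoquinone participates over eight minutes, values could pass one. Clipping them to suit the model could erase a difference between the colours.

Chlamydomonas gives grounds for suspicion. Its brief reference, even confirmed by DBMIB, reduces around half the total, while five minutes of moderate light can reach two-thirds, probably through exchange with storage pools. Chlorella needs its own pilot time course, from 30 seconds to eight minutes, tracking total plastoquinone per cell.

I would analyse and report the reduced fraction of total plastoquinone first, obtained against an aliquot reduced with 5 mM NaBH₄, with culture as a block. Normalized values would follow as an index allowed to exceed 100%, with reference uncertainty propagated.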